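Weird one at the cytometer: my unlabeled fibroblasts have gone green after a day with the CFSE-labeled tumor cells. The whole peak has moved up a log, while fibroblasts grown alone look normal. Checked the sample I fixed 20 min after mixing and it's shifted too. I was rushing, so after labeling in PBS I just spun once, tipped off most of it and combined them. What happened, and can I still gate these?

Almost certainly you carried over free CFSE and labeled the fibroblasts directly. With no protein quench and one incomplete wash, the leftover liquid still held reactive dye. A whole peak shifting within 20 minutes fits that much better than uptake of tumor material.

You can probably still gate them, since the tumor cells should be considerably brighter. Gate singlets, plot CFSE against side scatter, and draw the boundary in the valley of the mixed sample at each time point, rather than from fibroblasts grown alone. Check that the 20 minute sample gives roughly your seeding ratio. If the peaks overlap, stain remaining cells for a distinguishing marker, such as EpCAM if your tumor line expresses it. I wouldn't use this run to measure dye transfer, and dim, divided tumor cells could contaminate the fibroblast gate later on.

Next time, quench with five volumes of medium containing 10% serum for five minutes, then wash two or three times, aspirating fully. Rest the cells for 20 to 30 minutes at 37°C and spin once more before mixing, because they release dye early on. Put some of that last supernatant on spare fibroblasts to confirm it no longer turns them green.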